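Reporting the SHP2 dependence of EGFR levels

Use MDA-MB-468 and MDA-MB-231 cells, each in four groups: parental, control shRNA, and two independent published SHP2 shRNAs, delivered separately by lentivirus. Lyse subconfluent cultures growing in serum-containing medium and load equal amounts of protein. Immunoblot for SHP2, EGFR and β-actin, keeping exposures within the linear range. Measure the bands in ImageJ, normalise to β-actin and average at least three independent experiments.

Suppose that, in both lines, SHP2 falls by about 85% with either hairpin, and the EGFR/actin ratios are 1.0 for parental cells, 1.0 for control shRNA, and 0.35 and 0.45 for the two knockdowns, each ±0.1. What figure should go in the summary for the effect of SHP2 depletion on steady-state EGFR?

My first question is whether EGFR falls because SHP2 is lost or because of something else the hairpins do. An shRNA can silence unintended transcripts, and lentiviral transduction or heavy hairpin expression can stress cells. The control shRNA matches the parental cells at 1.0, though, so the general effects of delivery and expression look negligible. Sequence-specific silencing would require two independent hairpins each to hit something that lowers EGFR, by a similar amount, in both lines. That is possible, but much less likely than their acting through the target they share and both deplete by 85%. Rescue with hairpin-resistant SHP2 would strengthen the attribution, but I don't need it to report this result.

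Could the blot distort the size of the effect? MDA-MB-468 cells have abundant EGFR, and actin saturates easily, but the exposures are within the linear range and equal protein is loaded. Actin would have to rise about 2.5-fold per unit of protein to create this drop, which I find implausible.

The ratios of 0.35 and 0.45 correspond to reductions of 65% and 55%. With ±0.1 on each, I see no meaningful difference between the hairpins, so their mean of 0.40 is a fair summary.

I would report that depleting SHP2 by about 85% lowers steady-state EGFR by about 60%, to roughly 0.4 of the control level, in both lines growing in serum. Alongside that, I would give the individual values of 0.35 ± 0.1 and 0.45 ± 0.1.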